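Why not simply measure everything at the end? When an oily drug formulation is digested in a test vessel, the aqueous drug level can collapse within minutes and later rebound, possibly because the medium is only temporarily overloaded with digestion products. A final sample makes the collapse look slight.

Likewise, T cells with an insensitive receptor lag in displaying the activation marker CD69 at four hours, but can draw level overnight as the marker plateaus. In each case, time removes a difference that was real.

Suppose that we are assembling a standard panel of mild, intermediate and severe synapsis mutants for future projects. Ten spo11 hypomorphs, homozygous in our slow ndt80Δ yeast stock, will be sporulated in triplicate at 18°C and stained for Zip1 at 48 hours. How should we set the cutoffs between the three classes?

Any cutoffs would rest on one late observation, made after the weaker strains have had a chance to recover. The synapsis defect corresponds to the drug's dip or the receptor's lag, and arrest to the extended incubation. Probably because breaks keep forming, some severe alleles advance from rare partial synapsis to some complex in nearly every nucleus. Others barely advance, so a severe allele could be filed as mild, ahead of a better one.

Unlike those assays, ours also needs a stage marker, since unarrested cells pass through prophase at different times. Set the classes as follows.

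1. Rebuild the diploids with wild-type NDT80, and keep them at 18°C.
2. Pilot each around 30 hours, and harvest when Red1-positive nuclei and synapsis peak.
3. Score at least 100 Red1-positive nuclei per sample, counting two or more Zip1 lines as synapsis.
4. Place the cutoffs in gaps between the resulting fractions that exceed replicate variation and persist at neighbouring times.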